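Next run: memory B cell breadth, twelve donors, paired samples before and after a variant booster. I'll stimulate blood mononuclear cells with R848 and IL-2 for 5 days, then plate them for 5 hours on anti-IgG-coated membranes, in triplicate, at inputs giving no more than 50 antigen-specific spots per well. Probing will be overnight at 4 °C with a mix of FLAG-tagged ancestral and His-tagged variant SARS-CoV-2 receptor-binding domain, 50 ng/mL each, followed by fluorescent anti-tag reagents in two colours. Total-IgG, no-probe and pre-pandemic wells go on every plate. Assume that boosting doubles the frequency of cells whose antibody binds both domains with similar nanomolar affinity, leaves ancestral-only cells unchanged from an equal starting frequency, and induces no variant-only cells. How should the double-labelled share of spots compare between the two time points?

The double-labelled share should rise from about one half of antigen-specific spots before boosting to about two thirds afterwards. If there are initially 10 cross-reactive and 10 ancestral-only cells in a given input, there will later be 20 and 10. Total antigen-specific spots per million cells therefore rise about 1.5-fold, with variant-only spots staying near background.

The two probes do compete for the same binding sites in a cross-reactive spot, so I considered whether one could exclude the other and make that cell look strain-specific. That would require a large imbalance in affinity or concentration. Here the affinities are similar, and both probes are added together at 50 ng/mL, roughly 2 nM each. Every spot contains a very large number of antibody molecules, so the probes will occupy comparable shares of them. At worst, each colour will be about half as bright as with that probe alone, and the loss is smaller if sites remain unfilled. Ordinary spots will still register in both channels, and the same modest dimming applies at both time points.

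Keeping wells to 50 specific spots or fewer makes chance overlap of unrelated spots uncommon. After subtracting background, I'll average the triplicates and compare double-labelled spots as a fraction of all antigen-specific spots within each donor. Allowing for counting noise, the paired increase should centre on about 17 percentage points.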